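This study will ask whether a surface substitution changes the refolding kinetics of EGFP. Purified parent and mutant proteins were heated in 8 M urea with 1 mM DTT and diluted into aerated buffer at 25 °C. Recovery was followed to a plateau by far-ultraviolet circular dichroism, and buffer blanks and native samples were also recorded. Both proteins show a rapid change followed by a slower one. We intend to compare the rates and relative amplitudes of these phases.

We will use a conventional exponential analysis and interpret the resolved phases as conformational changes. A separate maturation term is needed when refolding is read through chromophore fluorescence, because immature molecules can fold while dark and light up later as they oxidize. Our signal comes from backbone secondary structure. A molecule contributes once it folds, whether or not its chromophore has matured, so no dithionite reoxidation control or maturation correction is required.

After subtracting the blank, we will fit each trace to S = S0 + A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)], where S0 is the initial ellipticity. We will add another term only if the residuals show reproducible structure. Each relative amplitude will be calculated against the sum of all fitted amplitudes, including the slowest. Changes completed during mixing will be described as unresolved.

We will compare the final signal with that of native protein at the same concentration to assess recovery of secondary structure. Differences between parent and mutant will be reported with confidence intervals.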